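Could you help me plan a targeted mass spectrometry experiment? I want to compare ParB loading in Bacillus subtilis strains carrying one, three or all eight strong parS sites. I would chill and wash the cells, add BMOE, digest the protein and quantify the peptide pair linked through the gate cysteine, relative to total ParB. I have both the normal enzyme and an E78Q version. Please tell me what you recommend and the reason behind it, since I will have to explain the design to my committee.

Most people would first treat the linked peptide as a count of loaded clamps, then switch to E78Q for more signal. Neither gives you loading. In chilled cells, normal ParB barely cross-links even with all its sites, although it is enriched near parS. E78Q cross-links strongly, with only a mild drop when all eight sites are removed, and it localizes less well. Mass spectrometry would measure the same cross-link that a gel does, so better sensitivity doesn't make it a measure of occupancy.

Here is my plan.

1. Use the normal enzyme throughout the parS series, without a tag.

2. Perform ChIP with anti-ParB serum. Run qPCR at a parS site shared by all strains, at its flanks and at a distant locus, normalizing each to input.

3. Image foci in matching fluorescent strains as a cross-check. An mScarlet fusion mildly reduces enrichment, so take your numbers from the untagged strains.

4. Before comparing totals, use ChIP-seq to see all the peaks and their widths. If widths differ, I would first try summing background-subtracted signal across each complete enriched region. Treat that as relative, since these methods don't count all DNA-bound ParB.

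5. If you also use the spectrometer to compare gate closure between alleles, include a separate E279C strain and fix the chemistry if that control fails. Don't assume the result describes growing cells.

As for the reason, you can tell your committee firmly that CTP hydrolysis keeps closed clamps rare in chilled cells, and that without hydrolysis they accumulate even when strong sites are missing. What happens to normal clamps before harvest is unresolved. Much of the ParB in foci may have an open gate. Alternatively, the clamps may be closed during growth and reopen on chilling and washing. Present both as possibilities.

The advice is the same under either explanation, so base your parS series on ChIP and imaging.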